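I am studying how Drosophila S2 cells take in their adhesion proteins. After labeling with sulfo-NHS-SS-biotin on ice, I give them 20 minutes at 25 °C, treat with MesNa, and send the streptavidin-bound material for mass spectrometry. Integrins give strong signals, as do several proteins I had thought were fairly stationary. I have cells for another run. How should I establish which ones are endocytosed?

Calling all these proteins endocytosed could credit uptake to molecules that never left the surface, because the beads also collect whatever MesNa missed.

Begin with flow cytometry of fixed, permeabilized cells stained with fluorescent streptavidin, setting unstripped cells to 1. Never-warmed, stripped cells give the residual r. Subtract that from warmed, stripped cells to estimate uptake, f. Surface carryover makes up r(1 − f) / [f + r(1 − f)] of the signal. With a 2% residual, that is about a tenth at 15% uptake, but half for a sluggish protein at 2%.

If this threatens your candidates, strip, quench with iodoacetamide, and give the intact cells 30 minutes on ice with 25–50 µg/mL free streptavidin in PBS containing calcium, magnesium and 1% BSA. Wash five times before lysis so that none remains to bind the internal pool. Treat never-warmed cells identically, subtract their peak areas from each peptide, and distrust near-background hits.

Results differ among labs and may not transfer to fly cells. Verify that blocking brings the cold control down to unlabeled levels without dimming intracellular staining.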